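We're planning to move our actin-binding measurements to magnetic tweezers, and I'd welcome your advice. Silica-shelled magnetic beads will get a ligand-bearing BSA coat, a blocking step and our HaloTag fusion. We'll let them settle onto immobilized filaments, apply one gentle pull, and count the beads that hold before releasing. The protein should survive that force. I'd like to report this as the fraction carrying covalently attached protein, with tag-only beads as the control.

A one-pull count could credit covalent attachment to beads that have none. In optical traps, blocked BSA-coated silica exposed to an ezrin fusion can bind once without the coupling ligand. That rests on an incidental observation, so treat it as a possibility to test in your tweezers. Your tag-only beads would miss it if adsorbed active protein were responsible.

Prepare beads with plain BSA and take them through the same blocking, full-fusion incubation and washing. Then replace the single pull with cycles of settling and pulling, tracking about 50 to 100 individual beads from each preparation. Find the usual number of cycles between holds on beads that repeat, and continue about ten times that long after any first hold.

If the plain-BSA beads hold repeatedly, work on washing or blocking first. If they never hold and coupled beads seldom stop at one, keep all binders and quote a background limit. If they hold once while coupled beads hold again and again, require two holds, and publish the unfiltered fraction too, because the benefit of filtering is unproven.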